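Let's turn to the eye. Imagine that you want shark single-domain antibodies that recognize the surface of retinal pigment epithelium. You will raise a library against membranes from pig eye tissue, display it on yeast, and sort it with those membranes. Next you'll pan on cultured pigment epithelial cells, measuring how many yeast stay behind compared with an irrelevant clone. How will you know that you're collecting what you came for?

That comparison won't tell you. Cells build matrix around themselves, and yeast gripping the matrix can beat your negative clone just as yeast gripping a receptor can.

We know that an immune lamprey library raised and sorted against brain microvessel membranes can begin about threefold in favor of matrix. That's with dextran sulfate-treated matrix first and mouse bEnd.3 cells second. Whether it extends to sharks and eyes is an open question, so your default is to remove matrix binders in every round, right from the first, using matrix made by your target cells.

Here is how. Let the epithelium reach about 90% confluence. Add 5% dextran sulfate, about 500 kDa, for four to six days to encourage deposition. Take the cells off without enzymes, and confirm that you still have matrix. Grow a second plate to confluence in the normal way.

Now go to 4°C. Both plates get 30 minutes in PBS with 1% BSA. The matrix gets about 0.85 × 10⁶ induced yeast per square centimeter, rocking for two hours. Which yeast do you want? You want the loose ones. Collect them with two washes and transfer them immediately to the living cells. Rock for two hours, wash three times, and harvest what remains.

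Each round, write down recovered over applied for both surfaces. For lamprey pools, three rounds can put cells ahead by more than tenfold, though we can't yet say how much of that cell selection would deliver by itself.

Would you like to skip the extra plate? Then first put equal samples on matrix, cells and blocked empty wells, side by side and in triplicate, with your irrelevant clone alongside. If only the cells beat both controls, and staining finds matrix still present after washing, pan directly. If matrix clearly beats both, or you get any other pattern, subtract.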